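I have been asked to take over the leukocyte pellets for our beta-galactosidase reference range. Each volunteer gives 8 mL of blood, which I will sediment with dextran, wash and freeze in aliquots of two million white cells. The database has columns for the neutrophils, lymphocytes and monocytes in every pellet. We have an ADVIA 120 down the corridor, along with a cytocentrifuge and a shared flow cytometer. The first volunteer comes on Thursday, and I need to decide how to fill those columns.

One run of the washed suspension would seem to fill them all. But how does the ADVIA recognise a neutrophil? It relies on myeloperoxidase staining, and neutrophils release that enzyme during even gentle isolation. The paler ones will land in the monocyte gate. If a sample had 60% neutrophils and 6% monocytes, misplacing a tenth of the neutrophils would double my monocytes. So I need another source for the composition, even when no flag appears.

Here is my order of work.

1. I will run a count and differential on the fresh blood before adding anything, and save these as the volunteer's values.
2. I will isolate gently, with fixed timing and few spins.
3. I will take the suspension's total from the baso channel, which reads nuclear features and is unaffected. Volume equals cells wanted divided by concentration, so at ten million per mL I would dispense 0.2 mL.
4. I will get the fractions from a stained cytospin or from flow cytometry with lineage markers. Counting 400 cells only places a 6% fraction within about 2.3 percentage points, so I will book the cytometer for these monocytes.
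5. I will multiply each fraction by two million and note its source.

Could I just use the whole-blood percentages? That assumes dextran recovers every type equally, so I would first need adequate agreement with flow in my early volunteers.

The evidence for the drift comes from one laboratory and gives no error rate, so I will compare my own plots before and after isolation. A neutrophil cloud moving left on the peroxidase plot, with a steady baso pattern, indicates degranulation. The baso polymorphonuclear fraction should also roughly match my neutrophils plus eosinophils.

Finally, some lysosomal enzyme will escape too. I will report activity per leukocyte beside the differential, since leftover red cells supply most of the protein.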